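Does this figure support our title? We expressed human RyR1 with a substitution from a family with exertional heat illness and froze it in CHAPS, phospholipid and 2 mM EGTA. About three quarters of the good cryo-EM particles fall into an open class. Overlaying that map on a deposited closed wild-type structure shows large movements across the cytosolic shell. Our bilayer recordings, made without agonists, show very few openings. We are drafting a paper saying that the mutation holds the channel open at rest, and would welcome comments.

Written now, the paper would mistake a grid population for resting activity and attribute ordinary gating movements to the mutation. Your own recordings say the channel is closed at rest. A CHAPS and lipid preparation can favor opening enough to flip a sensitized RyR1 even with calcium chelated, so count it as a possible stimulus.

Your priority is a wild-type dataset of your own. Match the detergent, buffer, grid support and processing, because a deposited structure made under other conditions cannot control for them. If your wild type is closed, that supports the mutant being easier to open. It does not show that the conditions are neutral.

Then return to the bilayer and test both proteins with 2 mM ATP at 40 nM free calcium. Mild stimulation uncovers differences that disappear when both channels are idle. Look for the same ranking in stimulated activity and open particle fraction, without expecting equal numbers.

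Recheck every class using the inner helices and gate radius, as shell position alone is unreliable. See whether the remaining quarter contains a closed class, where the mutation's largest effects might lie. To collect enough of it, use micrographs = N/(p × f), with N particles needed, p usable particles per image and f the closed fraction. For illustration, 45,000 particles at 25 per image and a fraction of 0.15 requires 12,000 images. Leave a margin for poorer mutant resolution.

If either genotype lacks a state, try calcium-free calmodulin with both, keeping the support unchanged. It need not affect them alike, and you may never recover a good closed mutant map. Rebuild the figure with closed against closed and open against open wherever the classes allow.

If the controls agree, put sensitization in the title, and do not quote three quarters as a physiological open probability. Call detergent the probable trigger, since direct evidence is thin and not every disease mutant behaves this way.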